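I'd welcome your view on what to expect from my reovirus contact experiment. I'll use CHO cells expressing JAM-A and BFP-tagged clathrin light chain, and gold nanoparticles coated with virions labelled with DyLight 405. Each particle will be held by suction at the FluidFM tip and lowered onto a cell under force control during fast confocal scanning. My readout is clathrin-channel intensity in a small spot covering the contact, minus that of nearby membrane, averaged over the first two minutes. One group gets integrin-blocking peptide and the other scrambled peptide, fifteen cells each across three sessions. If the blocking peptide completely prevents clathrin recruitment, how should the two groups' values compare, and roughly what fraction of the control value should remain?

The final number depends on every source of photons in the contact spot. BFP is excited at 405 nm and emits around 450 nm. DyLight 405 is excited by the same laser and emits near 420 nm, with a tail extending well into the usual BFP detection window. The clathrin channel therefore collects light from both clathrin and virions.

The coated particle sits at the contact, within the same confocal volume as the membrane. Subtracting nearby membrane removes diffuse BFP but leaves the particle's fluorescence. Blocking integrins does not remove it either, because the probe holds the particle in place. Gold quenching and bleaching may reduce this signal, but many dyes on each virion could readily rival or exceed the tens to hundreds of BFP molecules in a clathrin pit.

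If the particle contributes P and recruited clathrin contributes C, controls read P + C and fully blocked cells read P. The remaining fraction is P/(P + C), so it will not approach zero. The groups will probably look similar, with most of the control value remaining, although the exact fraction requires measurement. Relabel the virions with a far-red dye, and check for residual particle signal on cells lacking BFP.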